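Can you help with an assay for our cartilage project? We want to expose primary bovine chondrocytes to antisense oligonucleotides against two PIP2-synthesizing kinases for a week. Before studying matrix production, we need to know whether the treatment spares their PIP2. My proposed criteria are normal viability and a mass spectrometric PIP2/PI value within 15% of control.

Add a criterion for PI itself. Cells that lost a quarter of both lipids would pass your ratio test perfectly. In MCF10A cells, combined PIP5Kα/γ knockdown reduces measured PI, perhaps by shrinking each cell's supply, while viability shows no significant decline. Whether chondrocytes respond that way is something your pilot should establish.

Use matched treated and control cultures from at least three preparations. Normalize PI only to its spiked standard and calculate a confidence interval for the treatment effect. Keep PIP2/PI if no PI shift within that interval would move your PIP2 estimate across the 15% limit.

If that condition is not met, try DNA or cellular protein as the denominator and check that it can resolve 15%. If neither can, record PIP2 preservation as undetermined. You can still examine immediate dependence on these kinases with a 30-minute inhibitor dose series, including vehicle, a second compound and another PI comparison.

Describe the week-long treatment as sparing PIP2 only once it passes with a validated denominator.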